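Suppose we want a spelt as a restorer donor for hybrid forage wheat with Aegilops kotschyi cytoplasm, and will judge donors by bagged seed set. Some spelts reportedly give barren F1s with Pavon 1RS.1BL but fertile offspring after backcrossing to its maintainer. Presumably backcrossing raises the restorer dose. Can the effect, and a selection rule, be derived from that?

Count the chromosomes. The F1 receives one restorer-bearing 1B from the spelt. The maintainer contributes only 1RS.1BL, so backcross carriers also have one, yet they set about two seeds per spikelet. Dosage is therefore excluded.

Meanwhile, Pavon's expected share rises from half to three quarters. That could release a normal allele from suppression or let a weak one suffice, and these counts establish neither explanation.

It follows that F1 sterility cannot prove absence. Backcross before discarding your spelt, score bagged 1B/1RS.1BL offspring, and approve each forage hybrid only on its own F1's fertility.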